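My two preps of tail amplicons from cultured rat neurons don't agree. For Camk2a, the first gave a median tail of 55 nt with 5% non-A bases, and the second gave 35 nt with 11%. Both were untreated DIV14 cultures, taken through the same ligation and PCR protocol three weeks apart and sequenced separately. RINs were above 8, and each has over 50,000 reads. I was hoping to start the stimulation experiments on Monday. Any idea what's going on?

I'd suspect a technical difference first. Shorter tails and more non-A bases may be one effect, since 5% of 55 and 11% of 35 are both about three or four bases per tail.

1. The second prep may favour short molecules through lower input, overcycling or a different bead cleanup. Compare the library traces and, if you have UMIs, unique molecule counts. If its inserts are shorter, repeat with matched input, fewer cycles and identical bead ratios.
2. The second run may have read the homopolymer badly, causing miscalls and early trimming. This is likeliest if the traces match. Compare quality by cycle, PhiX content and any spike-in, then reanalyse both without quality trimming, requiring both UTR and adapter in each read.
3. The cultures may really differ, since Camk2a polyadenylation responds to activity. Check density and time since feeding, and run Fos or Arc qPCR on both RNAs.

The deciding experiment is to prepare both RNAs side by side in duplicate, with a defined poly(A) spike-in, and sequence them alongside both old libraries. If the old libraries now agree, it was the run. If only the new ones agree, it was the prep. If neither pair agrees, it's the RNA or cultures.

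You can still stimulate on Monday. Include untreated controls from each culture, freeze everything in TRIzol, and hold off on libraries until this is settled.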